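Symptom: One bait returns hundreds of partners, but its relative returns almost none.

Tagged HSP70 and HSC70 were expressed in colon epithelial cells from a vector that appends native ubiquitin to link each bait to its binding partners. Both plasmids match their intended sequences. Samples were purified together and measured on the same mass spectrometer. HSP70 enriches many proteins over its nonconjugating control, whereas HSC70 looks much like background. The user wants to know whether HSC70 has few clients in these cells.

The telling detail is the native ubiquitin, which retains lysine 48. Chains assembled there probably condemn HSC70 conjugates to degradation, emptying the list even though HSP70 tolerates the same fusion. This result cannot establish a small clientele.

Remedy: Introduce K48R into the ubiquitin of both baits and their controls, verify by sequencing, and repeat the purifications. Do this before adjusting linkers or depleting endogenous HSC70, since neither removes that lysine. Support for this fix is limited to one human cell line, so judge it by whether familiar co-chaperones such as HOP appear.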